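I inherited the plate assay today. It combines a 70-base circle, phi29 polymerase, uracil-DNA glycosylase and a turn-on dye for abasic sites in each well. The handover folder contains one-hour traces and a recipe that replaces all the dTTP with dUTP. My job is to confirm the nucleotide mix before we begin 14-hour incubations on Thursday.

I need brightness at hour 14, and these traces cannot tell me that. Heavy substitution wins for the first 100 minutes or so, but mixes under about 2% dUTP overtake it later. Trusting the folder would probably leave me with dimmer plates.

Tonight I will run 0, 0.5, 1, 2, 10 and 100%, keeping the combined dUTP and dTTP unchanged. I will subtract the zero well and pick at 14 hours. My bet is 1%, though that figure may not transfer to our circle, so I will save the complete curves.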